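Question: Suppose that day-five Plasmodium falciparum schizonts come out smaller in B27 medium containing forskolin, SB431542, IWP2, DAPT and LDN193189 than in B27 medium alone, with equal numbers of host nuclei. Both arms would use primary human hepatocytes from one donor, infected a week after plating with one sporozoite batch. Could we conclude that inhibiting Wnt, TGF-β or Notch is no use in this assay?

Best answer: Cell loss is what reviewers would raise first, and equal nuclear counts dispose of it. The difficulty is that you would be passing a verdict on individual factors after changing them as a group. A joint effect cannot be divided among its contributors, since each may act differently when the others are present.

Your supposed result is quite likely, and its cause is unknown, but the conclusion would be wrong. On their own, the Wnt inhibitor IWP2 enlarges schizonts, the TGF-β inhibitor SB431542 raises counts, and the Notch inhibitor DAPT does both. You would discard three useful compounds.

You could conclude only that this cocktail serves the parasite poorly, however well it preserves hepatocyte differentiation. Host state and single-compound effects do not predict mixtures, so choose additives from separate parasite readouts. Add arms with 0.5 µM IWP2, 10 µM SB431542 and 5 µM DAPT, each alone in B27 medium. Score number, area and MSP1 separately on days five and seven, over at least three independent experiments, and pick the compound that improves your endpoint.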